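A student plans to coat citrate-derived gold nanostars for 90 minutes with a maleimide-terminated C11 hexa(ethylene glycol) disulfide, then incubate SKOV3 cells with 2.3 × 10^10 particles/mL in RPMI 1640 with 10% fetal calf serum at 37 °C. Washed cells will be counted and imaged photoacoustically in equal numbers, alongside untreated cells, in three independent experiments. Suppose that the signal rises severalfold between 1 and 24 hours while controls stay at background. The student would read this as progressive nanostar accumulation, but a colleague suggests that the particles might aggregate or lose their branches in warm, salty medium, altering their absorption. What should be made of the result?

Let's ask what the particles would have to do to fool us. We have equal numbers of washed cells, and untreated cells stay at background, so the signal comes from cell-associated gold. For the student to be wrong, a roughly constant amount of gold would have to become severalfold brighter between 1 and 24 hours.

Could losing branches do that? The tips give nanostars their red and near-infrared absorption, so rounding shifts the peak towards that of spheres. Assuming we excite near the original peak, we would lose signal and underestimate accumulation. Sulfur-bound coatings also tend to slow reshaping at 37 °C.

What about aggregation? Salt readily aggregates bare citrate gold, but here we have a packed alkyl layer topped with ethylene glycol, and serum proteins generally add further stability. Any clumps that did form might settle and reach cells faster, but that would still be real accumulation. Clustering inside endosomes can alter the signal per particle, though in stars that already absorb strongly it mostly broadens the spectrum. A severalfold gain from that alone is unlikely, whereas continued endocytosis over a day readily gives a rise of this size.

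So we should read the result as progressive nanostar accumulation, as the student proposes. The signal includes any firmly surface-bound particles and need not be exactly proportional to gold mass. A spectrum of the particles after 24 hours in medium would address the colleague's question cheaply, but the conclusion needn't wait for it.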